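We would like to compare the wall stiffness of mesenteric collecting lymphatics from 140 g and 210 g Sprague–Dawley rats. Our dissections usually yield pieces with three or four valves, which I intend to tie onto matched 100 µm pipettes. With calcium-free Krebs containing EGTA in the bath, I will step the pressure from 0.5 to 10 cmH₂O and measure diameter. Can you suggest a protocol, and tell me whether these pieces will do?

A pressure-diameter curve in calcium-free solution arises from pressure stretching a relaxed wall. The muscle has stopped contracting, so diameter reflects the passive properties of the tissue.

Valve count matters in a different experiment. When contracting rat mesenteric lymphatics are exposed to gradients of up to 4 cmH₂O, segments with three or four valves rarely show the slowing that most two-valve segments do. Your vessels will have no contractions for flow to inhibit, so the ordinary passive protocol applies.

1. Clear away fat without nicking the wall, and keep the vessel's orientation so that it fills in the direction the valves open.
2. Tie it onto the pipettes, flush out bubbles and check for leaks. Discard any piece that cannot hold pressure.
3. Briefly raise the pressure to the top of your range and take up the slack until the vessel no longer buckles. Use the same rule for both groups.
4. Equilibrate at 3 cmH₂O and 37°C in the calcium-free solution for about 30 minutes, and confirm that contractions have stopped and diameter is steady.
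5. Choose a measuring site away from the valve sinuses, and use a comparable site in every vessel.
6. Step both ends together from 0.5 to 10 cmH₂O, waiting for a stable diameter each time. Space the steps closely at low pressure, where diameter changes most.
7. Record inner and outer diameters, and plot both absolute diameter and diameter normalized to its value at 10 cmH₂O.
8. Calculate distensibility over each step as ΔD/(D × ΔP), where D is the starting inner diameter. Compare groups with the rat as the experimental unit.

Shortening the vessels or adding arginine would gain you nothing here, so use the pieces as they come from your dissections.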